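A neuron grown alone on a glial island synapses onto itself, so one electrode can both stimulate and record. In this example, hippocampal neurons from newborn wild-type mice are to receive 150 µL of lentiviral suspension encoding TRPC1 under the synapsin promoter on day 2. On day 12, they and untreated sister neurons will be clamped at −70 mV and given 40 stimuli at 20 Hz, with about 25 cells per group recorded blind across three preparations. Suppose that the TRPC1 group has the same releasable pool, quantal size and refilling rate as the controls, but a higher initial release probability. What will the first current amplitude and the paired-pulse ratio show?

In an autaptic recording, each brief depolarisation fires the axon, and the resulting synaptic current is the product of releasable pool size, release probability and quantal size. The second response, 50 ms later, depends on how many vesicles remain and how much residual calcium facilitates their release.

Because the controls received no virus, one might wonder whether transduction itself affects the comparison. A control vector would help in attributing the change specifically to TRPC1, but to alter this prediction the virus would have to offset the higher release probability, for example by shrinking the pool or quantal size. Both are equal here, as is refilling.

The first current will therefore be larger on average in the TRPC1 group, in proportion to the rise in release probability. That response uses up more of the pool and leaves less room for facilitation, so the paired-pulse ratio, the second amplitude divided by the first, will be lower. The TRPC1 neurons should also depress faster over the early stimuli of the train.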